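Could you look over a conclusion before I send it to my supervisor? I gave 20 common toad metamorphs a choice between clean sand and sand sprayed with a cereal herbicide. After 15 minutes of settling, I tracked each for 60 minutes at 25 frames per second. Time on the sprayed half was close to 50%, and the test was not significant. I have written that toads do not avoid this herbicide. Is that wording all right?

That sentence could label a strongly avoided herbicide as one that toads ignore. In the first hour, some animals sit still and others have yet to pick a resting place, however many frames you collect. Write instead, "No avoidance was detected in 60 minutes, which was too short to establish whether the product is avoided." Then repeat for about 24 hours, with infrared light at night. One position every 15 minutes will do. Omit positions near the midline, and test each toad's percentage on sprayed sand against 50% with a Wilcoxon signed-rank test.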